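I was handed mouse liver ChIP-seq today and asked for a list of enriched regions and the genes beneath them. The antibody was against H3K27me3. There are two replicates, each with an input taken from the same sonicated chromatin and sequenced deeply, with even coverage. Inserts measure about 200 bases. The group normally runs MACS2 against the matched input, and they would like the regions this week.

These reads come from nucleosomes carrying a mark that Polycomb spreads across long stretches, often tens of kilobases. The pulldown therefore produces wide, low plateaus, while the input samples the starting chromatin.

When would I doubt an input? With a transcription factor, a sparse or uneven control can understate background and make MACS2 add many flat, weak peaks. There I would compare against a run without the control, because the ChIP around a narrow site is a fair measure of background.

But this is H3K27me3. The surrounding 10 kb is often real signal, so using it as background would erase the domains I want. Fewer calls without input would tell me nothing against the input, and flat, motif-free regions are exactly what I expect. Nothing about these inputs suggests poor coverage, either.

I will follow the group's routine and run each replicate with its input, using `--broad -g mm --nomodel --extsize 200`. Then I will remove blacklisted regions, check replicate agreement, confirm that the Hox clusters are covered, and annotate.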